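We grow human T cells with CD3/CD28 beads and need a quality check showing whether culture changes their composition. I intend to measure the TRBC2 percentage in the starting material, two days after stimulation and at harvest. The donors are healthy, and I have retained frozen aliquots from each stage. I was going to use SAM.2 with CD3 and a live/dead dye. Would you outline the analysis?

Activation can reduce surface receptor, and SAM.2 may miss dim TRBC2+ cells even at rest. A falling percentage could therefore reflect staining alone. You need both chains measured together.

1. Add fluorophore-conjugated JOVI.1 for TRBC1 and an antibody to exclude γδ cells. Check that JOVI.1 stains as well in the cocktail as alone.
2. Qualify the panel on unstimulated cells from several donors. Evidence on the clones is mixed, so compare SAM.2 with JX1.1 or KFNM yourself. Keep a reagent that gives two well-separated clouds and leaves only about 1–3% of cells negative for both chains.
3. At each stage, report TRBC2+, TRBC1+ and double-negative cells out of all live, single CD3+TCRγδ− cells. Watch for cells slipping out of the CD3 gate.
4. If the clouds merge or double negatives rise, repeat after surface receptor recovers. Dropping those cells from the denominator skews the answer whenever one stain misses more than the other.

Counting TRBC1-negative cells as TRBC2 is a backup only for your resting starting material, provided it has two clean peaks. After stimulation, those negatives may be TRBC1 cells that have lost surface receptor.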